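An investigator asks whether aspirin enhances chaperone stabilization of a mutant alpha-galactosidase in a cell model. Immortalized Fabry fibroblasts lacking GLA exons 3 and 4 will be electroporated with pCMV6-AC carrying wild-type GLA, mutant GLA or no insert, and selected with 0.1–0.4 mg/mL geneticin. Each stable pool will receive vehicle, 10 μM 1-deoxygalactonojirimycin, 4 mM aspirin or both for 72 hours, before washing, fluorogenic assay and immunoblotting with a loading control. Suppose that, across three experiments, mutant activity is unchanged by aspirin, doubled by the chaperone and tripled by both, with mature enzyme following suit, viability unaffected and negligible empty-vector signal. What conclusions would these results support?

The useful comparison is within the mutant pool, where integration sites and copy number are shared across treatments. Aspirin adds nothing alone but raises activity by half over the chaperone, and the negligible empty-vector signal ties that activity to the introduced enzyme.

One possibility is that aspirin increases expression from the CMV promoter, since millimolar salicylate affects several signalling pathways. To explain your result, it would need to raise synthesis by about 50%. That should also raise the measurable activity without chaperone, and it doesn't. An expression effect confined to the combination is possible but less likely, and the wild-type pool gives you a further check on it.

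Another is chaperone carryover, because 1-deoxygalactonojirimycin inhibits the enzyme it stabilises. If aspirin improved its washout, activity could rise without any extra enzyme. However, washing and dilution into the assay reduce carryover, and the mature band rises in step with activity, which relief of inhibition wouldn't produce. Any residual inhibition would tend to understate the rescue.

The dose matters mainly for how far you extend the finding. Aspirin at 4 mM is well above ordinary plasma concentrations, and much of it will hydrolyse to salicylate over 72 hours. Unchanged viability argues against gross toxicity, so this doesn't undermine the cell result, although either compound could be responsible.

These results would support the conclusion that aspirin treatment enhances chaperone rescue of this mutant in these fibroblasts, giving about 1.5 times as much mature, active enzyme as the chaperone alone while having no effect by itself. That is consistent with enhanced stabilisation. It doesn't distinguish better folding and trafficking from slower degradation, or show that aspirin binds the enzyme, and a chase experiment would be the next step for mechanism. Substrate clearance, other variants and benefit at clinical doses would each need their own evidence.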